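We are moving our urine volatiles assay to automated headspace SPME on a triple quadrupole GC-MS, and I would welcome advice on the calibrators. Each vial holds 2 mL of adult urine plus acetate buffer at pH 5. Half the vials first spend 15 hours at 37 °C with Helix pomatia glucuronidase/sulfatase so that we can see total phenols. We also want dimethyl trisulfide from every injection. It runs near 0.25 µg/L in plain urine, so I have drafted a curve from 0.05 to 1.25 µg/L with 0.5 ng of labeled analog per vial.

Your draft suits the plain vials, but the enzyme vials will probably overshoot it. The snail preparation raises dimethyl trisulfide roughly sixteenfold, although the molecule offers nowhere obvious to attach a glucuronide or sulfate. That change occurs in the liquid, so sampling with a fiber does not avoid it.

Center the second curve on 0.25 × 16 = 4 µg/L. With 2 mL of urine, a matching dose of label is 8 ng. A fivefold span either way gives calibrators from 0.8 to 20 µg/L. If you add methional later, budget for a rise of about tenfold there too.

Introduce the label through the septum after digestion and let it equilibrate before exposing the fiber. The multiplier is only a provisional figure drawn from solvent extraction work, so run several donors both ways and recenter on what your system measures. Recheck qualifier ion ratios in the digests, where new peaks may coelute.

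Include vials of enzyme in buffer alone and urine warmed without enzyme to reveal reagent background and incubation effects. Keep spare urine for anyone who falls off the curve.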